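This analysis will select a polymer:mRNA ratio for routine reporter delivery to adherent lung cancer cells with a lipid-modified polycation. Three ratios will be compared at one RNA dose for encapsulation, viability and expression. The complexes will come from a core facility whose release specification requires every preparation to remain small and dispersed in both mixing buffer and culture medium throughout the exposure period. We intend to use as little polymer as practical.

Choosing the least polymer misleads when a low ratio forms micron-sized aggregates despite good binding and charge, as C14-PEI does at ratio 4 and pH 7.4, with brighter expression and poorer survival. Every preparation entering this analysis stays dispersed in buffer and medium, so there are no aggregates for extra polymer to remove. We will therefore follow the usual selection procedure. Viability will be expressed relative to untreated cells after background subtraction. Working upward from the lowest fully binding ratio, we will adopt the first that is well tolerated and delivers enough reporter.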